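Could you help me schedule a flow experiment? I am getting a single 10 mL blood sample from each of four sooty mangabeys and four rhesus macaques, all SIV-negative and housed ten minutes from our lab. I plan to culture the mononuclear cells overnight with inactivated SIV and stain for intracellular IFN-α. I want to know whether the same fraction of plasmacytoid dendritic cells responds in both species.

Build the day around adding brefeldin A, at 10 µg/mL, two hours after the virus in both species, then harvest at hour 18. IFN-α induction is strong by two hours and subsides earlier in mangabeys. Anything secreted before the block escapes staining, so waiting eight hours could make responsive mangabeys appear silent.

Isolate and stimulate each sample immediately, because a few hours on the bench may blunt mangabey cells. Neither timing effect is well quantified, so if cells allow, compare two-, four- and eight-hour blocks and a delayed aliquot from one draw.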